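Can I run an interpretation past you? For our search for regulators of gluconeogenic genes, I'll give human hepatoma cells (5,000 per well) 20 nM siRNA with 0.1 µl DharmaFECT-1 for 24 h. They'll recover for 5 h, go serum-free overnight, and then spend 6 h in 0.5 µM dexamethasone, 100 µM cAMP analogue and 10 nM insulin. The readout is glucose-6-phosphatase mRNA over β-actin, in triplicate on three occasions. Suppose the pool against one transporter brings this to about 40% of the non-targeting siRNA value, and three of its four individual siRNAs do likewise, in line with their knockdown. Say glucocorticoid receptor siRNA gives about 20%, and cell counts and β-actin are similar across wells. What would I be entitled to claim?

Let's put the two wells side by side. Both get lipid, RNA duplex, recovery, starvation and the same hormones. Transfection could well alter hormone responsiveness, but our denominator is also transfected, so that shared effect is controlled. To produce a 60% drop, the disturbance would have to be much greater with the transporter siRNAs. Similar cell counts and β-actin argue against selective toxicity or a shifting normaliser, and the fall to 20% with receptor siRNA shows that glucocorticoid signalling still drives the readout in transfected cells.

What doesn't cancel is sequence, since each siRNA has its own off-targets and the non-targeting control may have some too. One misleading duplex would be unsurprising. But we'd need three different sequences to lower the same transcript by accident, in step with their knockdown, which is unlikely. The fourth, inactive where knockdown is poor, also serves as a second negative control and argues against an unusually high non-targeting baseline.

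So we can claim that depleting this transporter lowers glucose-6-phosphatase mRNA by about 60% in these hepatoma cells under dexamethasone, cAMP and insulin, very probably on target. It is a validated screen hit, needed for full expression under these conditions. We haven't yet shown whether it affects basal expression, hormonal induction or insulin suppression, or whether glucose output changes. Dropping each hormone in turn, alongside a hormone-free condition, would begin to locate the effect, and an siRNA-resistant rescue would strengthen the assignment.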